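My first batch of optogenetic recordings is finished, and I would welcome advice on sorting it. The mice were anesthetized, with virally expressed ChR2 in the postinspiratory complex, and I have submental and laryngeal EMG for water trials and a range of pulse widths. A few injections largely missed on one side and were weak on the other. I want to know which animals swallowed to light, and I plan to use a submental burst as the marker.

Weak transfection does not necessarily silence the submental muscles. A small, unbalanced population of ChR2 neurons can activate them along with the larynx, but in the wrong sequence. Your marker could therefore pass the very animals whose injections failed.

Start with the water trials, where the submental peak should precede the laryngeal one. Measure that interval, laryngeal time minus submental time, in the light trials too. Then inspect the shortest pulses, and fit response width against pulse width for each animal's patterns.

Sort the trials into four bins:

- Swallows have a positive interval, continue after brief light, and show almost no slope.
- Atypical mixed responses show distinct bursts in both muscles, a negative interval, confinement to the pulse, and an upward slope.
- Laryngeal activation follows the pulse with little submental involvement.
- Nonresponses show no evoked activity.

Mark uncertain cases, and describe atypical animals separately. Their connection with poor expression remains provisional, so test it against blinded counts from each side, without imposing a cell-number cutoff.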